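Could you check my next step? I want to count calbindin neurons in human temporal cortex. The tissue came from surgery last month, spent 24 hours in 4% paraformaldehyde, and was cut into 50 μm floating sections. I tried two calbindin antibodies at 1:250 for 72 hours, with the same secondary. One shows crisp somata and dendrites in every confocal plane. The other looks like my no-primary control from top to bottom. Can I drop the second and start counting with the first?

Yes, go ahead with the first antibody and your single incubation.

A one-incubation screen can mislead when brain has sat in fixative for years. In that heavily cross-linked material, a usable antibody may label faintly or only at the surfaces, and it deserves one or two further 72-hour rounds of fresh primary before rejection. Your tissue was fixed for 24 hours, so that concern does not apply. You also have an antibody that reaches the whole section. The ordinary reading holds, which is that the second product is unsuitable under your conditions.

1. Select sections at regular intervals from a random start, so that their appearance does not influence sampling.
2. Permeabilize and block exactly as you did in the pilot.
3. Incubate once with the successful antibody at 1:250 for 72 hours, keeping the temperature and agitation unchanged. Include a no-primary control for each specimen.
4. Wash, apply your usual secondary, wash again, add a nuclear counterstain and mount. Spread any comparison groups evenly across staining batches.
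5. Collect stacks at fixed settings that avoid saturation. Look at the controls for lipofuscin, which occurs in adult human neurons even after brief fixation, and confirm that the labeled cells have the expected shapes and laminar distribution.
6. Code the files so that the counter is blind to specimen identity. Count each positive neuron once, when its nucleus first comes into focus within an unbiased counting frame, leaving guard zones at the cut faces.
7. Divide the count by the sampled volume, allowing for shrinkage in section thickness. Summarize by patient, since sections from one person are not independent replicates.

Record the rejected antibody's lot and test conditions for future users, and start staining the main series.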